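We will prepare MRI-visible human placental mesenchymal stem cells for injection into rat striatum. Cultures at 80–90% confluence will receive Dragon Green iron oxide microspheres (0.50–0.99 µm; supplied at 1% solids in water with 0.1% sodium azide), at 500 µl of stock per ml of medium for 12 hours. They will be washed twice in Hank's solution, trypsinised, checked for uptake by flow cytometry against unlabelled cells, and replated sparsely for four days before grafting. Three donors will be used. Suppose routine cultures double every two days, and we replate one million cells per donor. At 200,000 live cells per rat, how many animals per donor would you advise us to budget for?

Two doublings would give four million cells, or 20 rats per donor, provided that labelled cells grow normally.

However, adding 500 µl of aqueous stock to each millilitre of medium cuts osmolarity to roughly 200 mOsm and introduces about 5 mM azide. Within minutes the cells swell and cytochrome oxidase is inhibited. Volume regulation and glycolysis may keep many alive, but twelve hours of this is likely to cause some death and delayed regrowth.

Meanwhile, roughly 3 mg/mL of particles settles onto them, amounting to thousands or tens of thousands per cell. Washing removes the azide, but ingested and adherent particles accompany the cells through trypsinisation and sparse replating, probably impairing attachment and division. Flow cytometry could still show excellent labelling, because injured cells and surface-coated cells also fluoresce. Losing just one doubling halves the yield, and at least that much loss is likely.

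Budgeting for 20 rats is therefore unsafe. As written, a rough provisional figure is five per donor, assuming no net expansion, and it could be fewer. Before animals are ordered, the beads should be washed into azide-free medium, titrated from around 5–10 µl of stock equivalent per ml, and tested by counting live cells on day four. If normal growth returns, 20 is the ceiling, and about 15 allows for harvest and syringe losses.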